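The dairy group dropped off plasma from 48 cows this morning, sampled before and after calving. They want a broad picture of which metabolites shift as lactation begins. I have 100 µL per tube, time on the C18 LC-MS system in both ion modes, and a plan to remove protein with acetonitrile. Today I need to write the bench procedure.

I should bring the plasma to 1% formic acid before adding acetonitrile. That means mixing 90 µL with 10 µL of 10% aqueous acid, holding every tube equally briefly on ice, then precipitating with 400 µL of cold solvent. Acetonitrile alone may carry protein-bound metabolites into the pellet, though that explanation is unproven. Acid first should strengthen both modes and improve repeatability mainly in positive mode. A lower dose falls short, and acidifying the extract comes too late. I will confirm the benefit in cattle on five pooled aliquots each way.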